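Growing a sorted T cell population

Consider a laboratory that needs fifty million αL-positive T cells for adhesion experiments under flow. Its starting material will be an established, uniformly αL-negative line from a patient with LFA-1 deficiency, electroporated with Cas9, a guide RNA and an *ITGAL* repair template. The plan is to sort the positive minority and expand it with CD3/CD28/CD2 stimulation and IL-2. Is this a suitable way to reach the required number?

Sort the positive cells and expand them by the standard protocol. Growth is a concern when αL-positive cells are natural revertants, the rare memory T cells in some patients' blood that have spontaneously regained expression. Informal experience suggests that those cells do not multiply with CD3/CD28 or PHA. Here the positive cells are made by editing a negative line that already grows in culture, and ordinary expansion suits them.

1. Edit the line while it is healthy and actively growing. Carry a mock-electroporated portion alongside it to serve as the staining control and the deficient comparator.

2. Return both cultures to medium containing IL-2. After four days, stain a sample for αL with a viability dye. Expect roughly 20–30% of the edited culture to be positive.

3. Sort live, single, αL-positive cells under sterile conditions, setting the gate against the mock control. Rerun a small sample to check purity. Pass the control cells through the sorter too, so that handling is comparable.

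4. Let the cells recover, then restimulate through CD3/CD28/CD2 at the supplier's recommended dose. Add fresh medium and IL-2 every two to three days, splitting as needed. Keep both cultures on the same schedule.

5. Count the cells as they expand, and freeze an early stock. Sequence the edited site to verify the repair, and repeat the αL stain on an aliquot before the main experiment.

6. Test adhesion and migration on ICAM-1 against the mock control, at the same interval after stimulation. Recovery of both confirms that the restored LFA-1 works.

Describe the product as a gene-corrected patient line. Proceed with the planned sort and routine expansion until there are enough cells for the flow experiments.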